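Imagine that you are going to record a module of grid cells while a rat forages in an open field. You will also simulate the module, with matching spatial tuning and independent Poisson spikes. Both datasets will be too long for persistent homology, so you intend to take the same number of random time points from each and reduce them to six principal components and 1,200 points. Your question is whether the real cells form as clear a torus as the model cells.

Now, that sounds fair, since you have treated both datasets alike. But they respond to that treatment in opposite ways. Take random time points in place of the most active population vectors, and the recorded torus becomes drastically weaker. Do it to Poisson cells without oscillations, and the torus becomes clearer. You could walk away believing that the rat has no torus. Switch to the most active vectors alone, and you could throw out a model that does produce one.

So here is what you do. Take one recording and its matched simulation. From each, keep the 15,000 most active vectors, and also make a few random draws of 15,000. Process every subset identically. Score H1 against an ideal torus, looking for two long bars, and score H2 separately, looking for one. You need both to match well. Then ask whether changing the rule changes the ranking, or the torus verdict, by more than the draws differ among themselves.

If your conclusion survives, keep one rule and mention the check. If it changes, I would start by making the two-rule comparison your main analysis, for every dataset, with about 20 draws and simulation runs. That puts the reversal in plain view, though I couldn't tell you which rule is closer to the truth.

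You also want a simulation with shared oscillations. Sum cosines at 200 logarithmically spaced frequencies from 1 to 50 Hz. Give them amplitude 0.25/√f, raised to 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. Rectify the sum, scale it to preserve mean rate, and multiply every cell's rate by that same signal. This model responds to selection as recordings do, and with the most active vectors it matches them better than plain Poisson cells. Simply turning up the rates won't do that.

For our rat, then, we will run all three datasets under both rules before saying which has the clearer torus.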